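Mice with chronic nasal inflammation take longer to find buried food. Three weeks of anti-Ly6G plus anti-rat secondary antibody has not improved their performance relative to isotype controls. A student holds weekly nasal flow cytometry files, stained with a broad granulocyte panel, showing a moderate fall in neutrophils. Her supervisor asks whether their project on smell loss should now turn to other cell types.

**1. What produces that moderate fall?**

The count combines Siglec-F+ and Siglec-F− neutrophils. Prolonged treatment can nearly remove the former while leaving many of the latter.

**2. What should she calculate before advising him?**

She needs each subset's depletion for each week: 100 × (1 − mean treated count / mean matched control count). Laboratories report mixed patterns, so she must check hers.

**3. If Siglec-F− cells persisted, can the project dismiss neutrophils?**

No. Those survivors could still impair smell, because the experiment never tested their absence.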